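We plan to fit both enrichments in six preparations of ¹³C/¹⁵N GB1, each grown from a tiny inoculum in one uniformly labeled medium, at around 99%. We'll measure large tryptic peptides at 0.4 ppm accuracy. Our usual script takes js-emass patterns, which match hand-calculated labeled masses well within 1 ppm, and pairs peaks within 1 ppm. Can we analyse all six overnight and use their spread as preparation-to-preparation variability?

Mixed labeling would be most people's concern, but a tiny inoculum in a single medium leaves little room for it.

Your fits all lean on one simulator, which matters if it is operating outside its intended range. Near full enrichment, default isotopicdist can displace peptide peaks by over 5 ppm, probably because it is configured for natural abundance. Every replicate then inherits a faulty reference.

Your patterns, however, come from direct centroid calculation, with masses already verified. Together with your spectra, that meets the 1 ppm accuracy needed to fit carbon and nitrogen together. Run the six as planned, inspect the fits as usual, and report the mean and standard deviation of each enrichment, noting that the spread includes measurement scatter.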